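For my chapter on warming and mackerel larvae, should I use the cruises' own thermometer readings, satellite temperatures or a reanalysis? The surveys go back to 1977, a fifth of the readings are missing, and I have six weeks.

Use a reanalysis as your main temperature series and check it against the cruise readings. Good satellite coverage only begins in late 1981, and filling a fifth of the readings yourself would eat into your six weeks.

I'd take ORAS5, which is monthly at a quarter degree and covers your whole period. Extract the upper 20 m or so, where mackerel larvae mostly live, for every station, so you aren't splicing sources. Then plot its difference from the cruise readings by year to catch any drift, and rerun your main model on the measured stations alone. Shifting survey coverage can hide or exaggerate warming, so if stations moved, compare the ORAS5 trend at your stations with the whole region's, adjusting both for month and latitude.

If your stations are close inshore or near sharp fronts, the cruise readings are the better main series, with gaps filled by regression on the reanalysis.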